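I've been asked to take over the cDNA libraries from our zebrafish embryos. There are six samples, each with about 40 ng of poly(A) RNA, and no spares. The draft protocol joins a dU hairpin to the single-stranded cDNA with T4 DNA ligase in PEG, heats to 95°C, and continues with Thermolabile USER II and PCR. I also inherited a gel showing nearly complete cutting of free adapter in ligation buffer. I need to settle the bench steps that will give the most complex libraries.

My instinct is to keep everything in one tube, but that gel says little about ligated cDNA in a heated reaction. There I should expect only about a tenth to open. A column would lose about a tenth and let most of the rest be cut, so scarce material is a reason to purify first. I can't count on extra PCR cycles to rescue unopened molecules.

I'll confirm that our dU sits in the stem, since loop positions cut less well. Then I'll bring each cooled 20 µL ligation to 50 µL with water, run it through an RNA Clean & Concentrator column, and elute in 16 µL water. Each eluate gets 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL) for 15 minutes at 37°C. A second column and a fresh cycle titration follow.

Those estimates come from model oligonucleotides, so I'll rehearse with a defined-length mimic, heating included. From its intact ligated band on a denaturing gel, I'll calculate cleavage as 1 − (treated intensity / untreated intensity). I'll check recovery separately at low input.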